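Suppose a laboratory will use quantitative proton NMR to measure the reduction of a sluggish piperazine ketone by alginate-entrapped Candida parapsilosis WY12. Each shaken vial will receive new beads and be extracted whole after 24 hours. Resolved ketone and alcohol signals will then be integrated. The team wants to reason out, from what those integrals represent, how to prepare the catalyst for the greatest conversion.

An endpoint spectrum records accumulated product, so it cannot distinguish catalysts that have already reached the same plateau. If A and K are the alcohol and ketone integrals per proton, conversion is X = A/(A + K). The gap between two preparations is 100(X₁ − X₂) percentage points.

For an easy ketone, calcium-gelled and zinc-gelled beads level off together within hours, making that gap nearly zero. For a sluggish piperazine ketone, substrate remains and differences in catalyst performance survive to the endpoint. Here fresh zinc beads exceed the conventional calcium ones by roughly 10–30 points. The extra alcohol is in the vial, whichever instrument measures it.

Zinc's faster decline on reuse does not enter the calculation, because every vial starts with new beads.

It follows that the team should cure its beads for 12 hours after dripping them into chilled 2% w/v zinc chloride, then wash three times in 50 mM Tris, pH 7.5. Each vial should run at 30 °C with 300 mg wet beads per mL of 25 mM Tris, pH 7.0, 10 mM ketone and 4% v/v isopropanol.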